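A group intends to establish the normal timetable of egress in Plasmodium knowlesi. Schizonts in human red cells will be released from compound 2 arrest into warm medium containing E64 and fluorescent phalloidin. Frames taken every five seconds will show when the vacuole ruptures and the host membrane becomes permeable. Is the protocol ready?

The timetable will be called normal, yet every cell meets a reagent that acts on the process. Aids to observation can alter the rate of what they reveal: some actin reporters change the speed of fly fat cells while giving convincing images.

E64 is the aid here, and the timetable may come out too long. In P. falciparum it can roughly double the time to vacuole rupture and poration, although the reason is unknown and laboratories disagree. For P. knowlesi, this is a suspicion to test.

Split one washed preparation, and film it with and without E64, scoring vacuole rupture by DIC in both. Pilot for at least 30 minutes, extending if events continue. Take the timetable and recording window from the E64-free arm.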